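When does a weak signal mean that little is there? The receptor Siglec-1 stains poorly with one antibody because it is engaged with sugars on its own cell. Removing those sugars brightens the stain without any need for extra receptor.

Likewise, a lipid anchor normally draws a protein into detergent, but clumped proteins partly fail this test until unfolded, probably because the lipid lies inside the clump. Both readouts mix up quantity with exposure.

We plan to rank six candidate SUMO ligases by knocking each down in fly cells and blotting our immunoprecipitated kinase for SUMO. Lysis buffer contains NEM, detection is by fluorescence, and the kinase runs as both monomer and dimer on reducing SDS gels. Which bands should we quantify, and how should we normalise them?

Part of the target will be measured inside a complex, where sites may be sheltered and undercounted. The partner subunit can do to SUMO what the sugars do to the receptor. A knockdown that merely favours dimers could therefore look like loss of a ligase, and dividing by total kinase would not correct it.

SDS-resistant dimers can hide SUMO on blots while remaining visible to other antibodies, so quantify after converting them to monomers.

1. Divide pilot beads, keeping a reference with its dimers intact.
2. Incubate the remainder in 2× loading buffer with 4% SDS and 200 mM DTT. Try 5 to 60 minutes at 95°C, a range that needs validating.
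3. Adopt the mildest condition in which monomer rises and dimer nearly vanishes, and confirm this for every knockdown.
4. Measure SUMO on the shifted monomer bands, roughly 15–20 kDa higher per SUMO, and divide by total kinase in that lane.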